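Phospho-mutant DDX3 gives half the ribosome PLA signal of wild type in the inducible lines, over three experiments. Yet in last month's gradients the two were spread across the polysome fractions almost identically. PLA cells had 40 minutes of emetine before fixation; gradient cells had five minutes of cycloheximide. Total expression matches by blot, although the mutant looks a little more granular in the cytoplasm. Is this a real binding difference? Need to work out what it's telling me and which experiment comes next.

It may be real, but you can't call it a binding difference yet, because the two assays saw differently treated cells. My first suspect is the 40 minutes of emetine. Stalled ribosomes can lose partners that need active translation, and emetine can induce eIF2α phosphorylation, a marker of initiation arrest. That could redistribute an initiation factor such as DDX3, and the mutant may respond differently, though this needs testing. Five minutes of cycloheximide is closer to the resting state.

The next experiment is PLA on both lines with vehicle, five minutes of 100 µg/ml cycloheximide, and five and 40 minutes of emetine, all induced and stained together. Include uninduced and single-primary controls, and measure DDX3 fluorescence per cell, since matching blots can hide different expression distributions. Blot parallel wells for phosphorylated and total eIF2α. If the gap appears only after long emetine, it is treatment dependent. If it appears with both emetine times only, suspect the drug itself. Either way, use no drug from now on, or the cycloheximide pulse if it keeps dots and phospho-eIF2α at vehicle levels in both lines.

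If the gap persists without drug, the granularity becomes the best lead. Mutant in granules could be away from ribosomes or less accessible to antibodies, and clustered dots can be undercounted. Granules may also pellet during lysate clearing, leaving a soluble pool that looks normal on gradients. Blot the clearing pellet and supernatant, and co-stain for G3BP1 with and without emetine. Emetine normally dissolves stress granules, so foci that persist suggest more stable condensates or aggregates. Try lower induction, and if the granules and the PLA gap disappear together, sequestration is the likely explanation.

The remaining possibility is a real difference that the gradients missed. DDX3 acts largely during initiation, and it can sediment with polysomes simply by binding their mRNA. Repeat the gradients with matched treatment, quantify the free and 40S fractions too, and include an EDTA control to check that the heavy signal shifts with ribosomes.

I'd claim reduced ribosome association if the gap survives without drug at low expression and is backed by a 40S co-immunoprecipitation, using mild crosslinking and comparing samples with and without RNase.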